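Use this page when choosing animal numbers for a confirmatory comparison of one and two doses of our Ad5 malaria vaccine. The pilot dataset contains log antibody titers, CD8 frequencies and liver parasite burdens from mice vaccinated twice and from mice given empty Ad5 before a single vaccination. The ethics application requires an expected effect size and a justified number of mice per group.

1. Do not take the effect size from the existing pilot gap. Mice pretreated with Ad5 usually lose some or all of their antibody and CD8 response to its encoded antigen. The gap is therefore likely to be too wide, leaving your study underpowered.
2. Repeat the pilot with concurrent vaccine/vaccine (A), buffer/vaccine (B), empty/vaccine (C) and buffer/buffer (D) groups. Only B represents single dosing, while D gives the unprotected baseline.
3. Set the expected gain, d, to A − B in mean log units, because this is everything the extra dose adds.
4. Examine C − B, with two-sided intervals, for titers, T cells and parasite burden in turn. Experience differs from lab to lab, and antibodies sometimes climb, for example against fiber-displayed epitopes, so no borrowed correction is safe.
5. Calculate mice per group as roughly 16 × s²/d², where s is the standard deviation, for 80% power at a two-sided 5% level. Overestimating d twofold would leave you with a quarter of the mice you need.
6. Retain B as the confirmatory comparator, so the study tests the effect it was sized for.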